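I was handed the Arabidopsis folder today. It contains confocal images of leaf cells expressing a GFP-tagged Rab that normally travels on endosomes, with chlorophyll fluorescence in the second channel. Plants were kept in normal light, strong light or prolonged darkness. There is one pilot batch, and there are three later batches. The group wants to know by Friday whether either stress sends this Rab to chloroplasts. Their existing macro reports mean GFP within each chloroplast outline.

An endosome parked against a chloroplast would lie outside the chlorophyll outline, so the macro could stay flat despite real accumulation. Correcting against a surrounding band would be worse, since arrivals would swell the denominator.

I need line profiles first, separately for each light regime. If the peaks coincide, I can keep the macro. If any treatment shows an offset, all three get a proximity score.

For that, I'll apply median and top-hat filters, make binary masks, and slide a square across them. With m chloroplast pixels, p Rab pixels and u pixels in either, each square scores min(m/p, p/m) × (m + p)/(2u). I'll average squares containing both, record how many I discard, and compare batch means. The square's width gets settled on the pilot.

Support for this index comes from just one cell line, and the vacuole squeezes everything together here. I'll therefore vary thresholds and compare spot-to-chloroplast distances with spots scattered randomly through the same cytoplasm, excluding the vacuole. Even a positive result will only establish nearness.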